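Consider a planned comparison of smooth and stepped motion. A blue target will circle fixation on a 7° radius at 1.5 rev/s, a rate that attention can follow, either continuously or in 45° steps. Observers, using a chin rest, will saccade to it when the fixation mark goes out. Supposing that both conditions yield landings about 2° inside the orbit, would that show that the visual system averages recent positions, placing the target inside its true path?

Both conditions are read through the same response, and the speed was cleared only for the process upstream of it. When a shared readout is pushed too far, it can stamp the same error on every condition, and the agreement then looks like confirmation.

Here the readout is a saccade to a target moving at 66°/s. Expected gain, or amplitude divided by radius, is about 0.68, which already puts landings some 2° inside. Stepping the motion does not cure this. Its cause is unknown and appears to involve saccade programming, so the result would not establish averaging in perception.

Saccades undershoot at speeds far below the attentional limit, and an experiment using their endpoints must take its ceiling from gain. For a gain of 0.85, allow about 20°/s. The maximum rate is then 20/(2πR), or 0.45 rev/s at 7°, and it should fall inversely with radius, although that scaling is approximate. Verify it with stationary targets and bracketing speeds, keeping short saccades. To test averaging at 1.5 rev/s, have observers maintain fixation and report where the target appears.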